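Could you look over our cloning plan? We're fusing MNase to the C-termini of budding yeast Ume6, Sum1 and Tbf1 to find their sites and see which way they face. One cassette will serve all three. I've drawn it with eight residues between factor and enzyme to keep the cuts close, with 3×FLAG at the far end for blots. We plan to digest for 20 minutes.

Move the 3×FLAG between factor and enzyme, making a linker of about 33 residues. Eight may give no tighter cuts and can stop cleavage altogether, probably by leaving DNA out of reach. The evidence is narrow, so if you try eight, run it beside the long version for each factor.

To learn which way they face, tag each protein's end nearest DNA, and try its other end if both flanks cut. Take sites and direction from a 30-second digest. Confirm any poor-motif peaks unique to 20 minutes by another assay.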